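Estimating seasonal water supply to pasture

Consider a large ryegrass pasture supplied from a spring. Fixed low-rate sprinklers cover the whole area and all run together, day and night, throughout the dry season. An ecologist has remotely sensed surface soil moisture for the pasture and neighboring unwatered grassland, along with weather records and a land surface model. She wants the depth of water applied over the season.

A hasty analyst might mark down a constant-rate estimate to allow for watering schedule, and would thereby understate this pasture's supply. That concern belongs to land watered in pulses. Pulses can keep modeled soil wetter on average than equal continuous input, and a gap of 0.01 cm³/cm³ can alter retrieved irrigation by 20% or more. Treating morning watering as continuous can therefore add about half to the total while preserving excellent correlation.

These sprinklers, however, run everywhere around the clock. Constant application describes them correctly, and the usual procedure applies.

1. Run the model at several constant rates and calculate S = Δmoisture/Δirrigation at the observation times. Dividing any moisture offset by S gives its approximate cost in irrigation.
2. Compare model and observations over the unwatered grassland to detect such offsets. Do not rescale the pasture readings to an unirrigated model's climatology, because that removes the signal.
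3. Divide the season into windows of 16–24 days. Below about 10 days, starting moisture tends to control the fit.
4. Draw about 100 candidate amounts per window and apply each continuously, together with observed rain. Avoid a range extending much further above the likely amount than below it, which turns noise into upward bias.
5. Weight each candidate by exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is the observation error standard deviation. Scale the weights to sum to one.
6. Subtract observed precipitation from the weighted mean water input. Resample model states by weight to begin the next window, and finally add the window estimates.
7. Retrieve a known, continuously applied synthetic total with realistic noise. Use its seasonal bias to settle the window length.

Evidence on schedule effects is mixed, and sensitivities depend on model, soil, and climate, so check them locally through steps 1 and 7. The ecologist then reports her total without a timing correction.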